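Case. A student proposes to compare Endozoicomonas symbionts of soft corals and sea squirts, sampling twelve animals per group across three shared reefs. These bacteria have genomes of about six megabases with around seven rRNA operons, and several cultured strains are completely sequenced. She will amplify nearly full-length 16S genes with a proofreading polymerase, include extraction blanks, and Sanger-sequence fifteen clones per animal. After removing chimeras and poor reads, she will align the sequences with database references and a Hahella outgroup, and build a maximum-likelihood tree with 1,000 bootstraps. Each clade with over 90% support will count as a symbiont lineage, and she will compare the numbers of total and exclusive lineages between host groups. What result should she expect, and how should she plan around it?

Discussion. The proposed analysis will probably return many well-supported clades, some apparently exclusive to soft corals or sea squirts. Whether these represent symbiont lineages depends on each bacterium contributing sequences to just one clade.

Several familiar objections have little force. Proofreading and chimera removal limit artificial variants, and scattered errors seldom form supported groups. Blanks address contamination, while shared reefs limit geographical confounding. Fifteen clones per animal will miss rare symbionts, but equal effort permits a comparison of the common ones.

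The seven rRNA operons are harder to dismiss. Cloning samples individual gene copies, and nobody has checked how alike those copies are. If they differ by one percent, that is about fifteen positions in a nearly full-length gene, enough to earn strong bootstrap support. A single strain living in several animals could then produce several clades, each recovered repeatedly and each looking like an independent symbiont. Such clades would survive every quality filter because the sequences are real. With only fifteen clones, an uncommon copy type could also appear exclusive by chance.

Gene conversion often keeps bacterial operons nearly identical, which is the best argument for the original plan. However, divergent copies are reasonably common in bacteria with many operons, and this rule sets no minimum distance between lineages. Nor would the error necessarily cancel between hosts, since their dominant strains may differ in copy heterogeneity. Inflated counts therefore seem more likely than not, possibly severalfold. Deep host-associated branches may well be real, but the stated facts do not predict which group is richer.

Before collecting, she should extract every 16S copy from the complete genomes, label each by strain, and run them through her intended tree and counting rule. If each genome stays within one lineage, the rule has passed a useful test. If genomes split, she should merge clades into non-nested units broad enough to keep each genome's copies together, and fix that criterion in advance. Sampling can then proceed as designed, with total and exclusive lineages compared at the resolution those genomes show to be trustworthy.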